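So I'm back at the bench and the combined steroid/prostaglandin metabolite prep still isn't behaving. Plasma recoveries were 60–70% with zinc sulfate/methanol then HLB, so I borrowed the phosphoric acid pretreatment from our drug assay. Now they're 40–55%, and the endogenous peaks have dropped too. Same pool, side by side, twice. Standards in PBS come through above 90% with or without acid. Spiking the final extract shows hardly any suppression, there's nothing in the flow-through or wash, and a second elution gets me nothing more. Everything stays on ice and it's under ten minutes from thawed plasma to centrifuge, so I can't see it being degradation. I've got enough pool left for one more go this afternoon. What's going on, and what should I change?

Your analytes are most likely going down with the protein pellet, the one fraction you haven't checked. Acid can worsen this by aggregating protein and making prostaglandin metabolites less soluble, whereas PBS has no protein to trap them. I'd drop the acid and digest with proteinase K to release them before precipitating.

1. Equilibrate plasma with internal standards for 10 to 15 minutes on ice.
2. Per 250 µL, add 5 µL of 20 mg/mL proteinase K and 5 µL of 0.25 M calcium chloride. Shake for 15 minutes at 37 °C. Steroids and prostaglandin metabolites generally tolerate this, though parent prostaglandins would need checking.
3. Add 125 µL of 0.1 M zinc sulfate and 250 µL of cold methanol. Shake, then spin, each for 10 minutes at 4 °C.
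4. Dilute 375 µL of supernatant with 225 µL of water (about 25% methanol) and run HLB as usual.

Confirm the gain against an undigested, acid-free aliquot, scaling down if needed. Choose by endogenous peak areas per volume of plasma, since internal standard ratios can hide losses.

If you still have the earlier pellets, re-extract those first. Finding the missing analytes there confirms the cause without using any pool.

If you have no enzyme today, drop the zinc, vortex plasma into four volumes of cold methanol for five minutes, and spin. Re-extract the pellet with two volumes. Dilute each supernatant to 25% methanol or less and run them separately, pooling in future if the second contributes appreciably.

The fallback is skipping precipitation, though residual protein can foul the column. Dilute plasma with three volumes of 1% aqueous formic acid and load it directly onto HLB, keeping the flow-through in case protein binding causes breakthrough.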